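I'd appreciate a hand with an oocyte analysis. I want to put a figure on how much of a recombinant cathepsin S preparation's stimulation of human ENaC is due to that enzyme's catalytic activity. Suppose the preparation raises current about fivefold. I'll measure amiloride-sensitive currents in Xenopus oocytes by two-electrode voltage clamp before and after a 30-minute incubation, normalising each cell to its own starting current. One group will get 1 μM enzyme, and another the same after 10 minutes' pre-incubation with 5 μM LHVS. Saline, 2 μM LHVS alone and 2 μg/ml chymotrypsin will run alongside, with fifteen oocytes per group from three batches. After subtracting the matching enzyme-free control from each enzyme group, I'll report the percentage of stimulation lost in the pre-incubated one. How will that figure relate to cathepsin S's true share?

The first question is whether inhibition is complete, since a little surviving enzyme could cleave many channels in 30 minutes. LHVS is irreversible and in fivefold excess, leaving about 4 μM free. Even at a conservative, rough rate constant of 100,000 per molar per second, the enzyme's half-life is about two seconds. Ten minutes is ample, and the excess inhibitor remains during incubation.

Micromolar LHVS also inhibits related cysteine proteases, so a contaminant's effect could be credited to cathepsin S. However, a trace contaminant of a recombinant preparation would have to rival 1 μM of an enzyme that stays active at neutral pH, where its relatives generally fare poorly. That is unlikely.

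The inhibitor control contains 2 μM LHVS, against about 4 μM free in the treated group. This matters only if LHVS itself appreciably changes current, which is unlikely over 30 minutes and should show at 2 μM. Against a fourfold net increase, even a 0.2-fold mismatch shifts the answer by just five percentage points.

The percentage lost should therefore closely approximate cathepsin S's true catalytic share, probably near 100%. For example, with controls at 1.0, a fall from 5.0 to 1.2-fold gives 95%.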